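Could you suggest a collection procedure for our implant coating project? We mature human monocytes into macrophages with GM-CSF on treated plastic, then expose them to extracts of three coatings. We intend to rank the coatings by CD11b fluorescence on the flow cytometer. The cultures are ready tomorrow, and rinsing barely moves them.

Most people would incubate with Accutase at 37°C until the cells float. However, extended warm digestion dims CD11b on mouse GM-CSF macrophages, and unequal losses could scramble your ranking.

Give yours ten minutes of Accutase at room temperature only. Transfer loosened cells to cold medium with 10% serum, gently scrape the holdouts into cold PBS, and combine them. Do not add heat or time.

Human cells need their own validation, so scrape matching cultures after 15 minutes in EDTA on ice. If live Accutase-harvested cells are reproducibly dimmer, digest less or adopt EDTA.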